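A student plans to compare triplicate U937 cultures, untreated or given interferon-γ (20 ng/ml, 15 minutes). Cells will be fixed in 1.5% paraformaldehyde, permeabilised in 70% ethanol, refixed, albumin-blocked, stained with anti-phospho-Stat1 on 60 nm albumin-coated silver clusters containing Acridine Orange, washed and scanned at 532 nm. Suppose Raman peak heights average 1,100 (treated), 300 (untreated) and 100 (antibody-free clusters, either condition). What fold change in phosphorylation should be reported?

Each silver cluster enhances the Raman scattering of its embedded Acridine Orange, while the antibody holds it at phospho-Stat1. Peak height therefore tracks the number of clusters retained, which includes some that stick nonspecifically. The antibody-free clusters estimate that background, so it is subtracted from both conditions.

A 60 nm cluster is much larger than an antibody and probably misses some epitopes, even in permeabilised cells. To alter a ratio, however, it would have to detect a different fraction of them in the two groups. Both are the same cell line, fixed, permeabilised and stained identically, so poor access should lower both signals roughly in proportion. Activated Stat1 does move towards the nucleus, but ethanol permeabilises nuclear membranes too, and the strong treated signal gives no reason to suspect exclusion.

The corrected heights are 1,100 − 100 = 1,000 for treated cells and 300 − 100 = 200 for untreated cells. The student should report **about a fivefold increase in Stat1 phosphorylation**, measured as background-corrected signal, with the spread across the triplicates.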